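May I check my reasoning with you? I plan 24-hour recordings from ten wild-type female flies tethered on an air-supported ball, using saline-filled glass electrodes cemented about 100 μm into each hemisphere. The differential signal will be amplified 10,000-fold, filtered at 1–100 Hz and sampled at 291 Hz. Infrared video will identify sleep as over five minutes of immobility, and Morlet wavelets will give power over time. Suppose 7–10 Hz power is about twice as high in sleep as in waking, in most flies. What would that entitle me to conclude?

Sleep and waking are compared through the same electrodes, so gain and filtering cancel in the ratio. Anything that changes with behaviour need not cancel, and the obvious difference is that a sleeping fly stands still on a floating ball. Differential recording would not necessarily reject ball vibration, because the two tips could move unequally. However, vibration would have to pass through compliant legs and the tether, displace cemented electrodes, and add as much 7–10 Hz power as the entire waking signal in most flies. Walking shakes the preparation far more and would tend to inflate waking power, so this explanation is unlikely. Brief waking pauses provide a useful comparison, since the mechanics are similar.

Sampling at 291 Hz could also fold a 300 Hz mains harmonic down to 9 Hz. The low-pass filter attenuates that harmonic, however, and steady pickup would add to both states and shrink the ratio. It would also appear as a conspicuously sharp line.

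Time of day differs too, because sleep is concentrated at night. Slow electrode drift or circadian variation could contribute, but would have to be large and similarly aligned across flies. Comparing neighbouring sleep and waking bouts would remove both.

The result would support the conclusion that 7–10 Hz brain activity is about twice as powerful during immobility-defined sleep as during waking in these tethered females. Calling it a distinct oscillation requires a spectral peak, and calling it sleep-specific requires an excess over quiet waking. It would not locate the source or show that the activity causes sleep.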